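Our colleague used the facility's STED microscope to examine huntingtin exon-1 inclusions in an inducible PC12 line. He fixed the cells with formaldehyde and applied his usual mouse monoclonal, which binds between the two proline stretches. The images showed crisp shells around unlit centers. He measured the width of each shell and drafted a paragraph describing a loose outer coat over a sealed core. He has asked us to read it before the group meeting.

The widths describe where this antibody bound, but they do not establish a sealed core. STED sharpens the image of the label and inherits all of that label's selectivity. Antibodies to this segment tend to outline inclusions, while antibodies to the neighboring pure proline repeats can stain their interiors without any retrieval. The most useful addition is therefore a second epitope viewed in the same inclusions.

We recommend the following work:

1. Obtain proline-repeat antibodies from a host other than mouse. Screen several if possible, since clones that share an epitope can behave differently on the same material.
2. Apply each together with the original monoclonal, using cross-adsorbed secondaries with dyes suited to STED. Do not add heat or acid retrieval, which might change the pattern being investigated.
3. Stain parental PC12 cells identically to reveal binding unrelated to the construct.
4. Image the equator of each inclusion in both colors, and overlay profiles drawn through its center.
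5. For every inclusion found by either antibody, record whether each gives a shell, a filled body or nothing. Repeat antibodies miss some inclusions too, so neither channel should serve as the sole reference.

If the new antibody fills the shells, he should drop the sealed core and report a difference in epitope availability between periphery and interior. He should not convert interior brightness into protein amount or take it as evidence of a special fold, because closely spaced repeats probably let an antibody hold on with both arms.

If every antibody produces shells, he still cannot separate poor penetration from masked or lost epitopes. Experience with these patterns is limited and largely qualitative, and penetration could matter in his cells.

For the meeting, he can say that this epitope was detected in a peripheral layer of the measured width, and that such staining is known to vary with the clone.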